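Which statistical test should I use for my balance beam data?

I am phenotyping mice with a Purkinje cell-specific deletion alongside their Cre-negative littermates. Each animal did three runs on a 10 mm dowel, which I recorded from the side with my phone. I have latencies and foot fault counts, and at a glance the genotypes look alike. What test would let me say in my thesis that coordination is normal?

No test on those columns establishes that, because an affected mouse can sometimes shuffle across on its belly at ordinary speed. Rescore every run blind: stepping on top with the belly clear is walking, dragging or hugging is crawling, and falling, jumping or needing rescue is failing. Calculate each mouse's fraction walked, counting failures as attempts. Compare this, then latencies and faults, on 12, 10, 8 and 6 mm dowels, as only the middle or smallest sizes may separate genotypes. This doesn't hold in every lab, so compare your own crawling and walking latencies within each dowel.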